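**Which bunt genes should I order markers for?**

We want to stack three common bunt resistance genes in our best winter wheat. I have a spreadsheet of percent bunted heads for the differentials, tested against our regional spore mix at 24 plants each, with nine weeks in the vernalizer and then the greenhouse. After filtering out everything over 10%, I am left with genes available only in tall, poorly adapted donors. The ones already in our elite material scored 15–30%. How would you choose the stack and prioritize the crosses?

Each percentage in your spreadsheet comes from a contest in which the fungus infects a seedling and tries to reach the developing head. The outcome depends on the host gene, the spores and the growing conditions. Long, constant vernalization followed by indoor growth can let bunt through resistances that work in a crop. Your filter applies a field cutoff to those conditions, so it may have removed several useful genes, including the ones you already have.

Restore those rows as unconfirmed, and settle the list before committing to years of backcrossing.

1. Treat every differential, plus resistant and susceptible checks, with the spore batch you used indoors, at about 0.75 g per 100 g of seed.
2. Drill them outside in autumn when the soil is 5–10 °C. Use at least two randomized blocks and around 140 plants per plot, and repeat the next year.
3. Score 100 × bunted heads / total heads. One bunted spikelet makes a head count. Distrust passes if the susceptible check is under about 50%.
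4. Drop genes that repeatedly exceed 10% in the field, and keep those that stay at or below it.
5. Send borderline or conflicting cases back to the field. A mixture can hide rare virulent races, but a higher greenhouse score cannot distinguish those from an environmental effect.
6. Flag genes that fail only indoors as possibly environment-sensitive, and stack them with other effective genes. If a line cannot overwinter, leave its indoor failure unresolved.

Meanwhile, start crosses with your cleanest donors, since the greenhouse does identify strong resistance. Don't rescale the spreadsheet, because genes shift by different amounts. Normal checks and similar rankings would not validate the cutoff either.

The evidence for this effect is narrow, and cold has not been isolated as its cause. Comparing your two sets of verdicts line by line will show which genes it affects with your spores.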